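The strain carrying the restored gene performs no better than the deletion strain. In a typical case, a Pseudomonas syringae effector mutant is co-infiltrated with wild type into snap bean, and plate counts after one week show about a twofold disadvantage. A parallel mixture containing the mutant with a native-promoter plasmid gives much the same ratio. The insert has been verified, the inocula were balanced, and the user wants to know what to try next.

A mild defect can be measurable long before its correction by a plasmid is, so a negative result at one week is inconclusive. Before recloning, repeat both competitions through the late, symptomatic plateau. In bean inoculated at 5 × 10⁴ CFU/ml, collect on days 4, 7 and 14, choosing the final day in advance for the verdict. Rescue requires the plasmid-bearing strain to do significantly better than the mutant while the mutant still lags behind wild type. The timing is not established broadly, so watch the whole series and test a short-lived defect before it disappears.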